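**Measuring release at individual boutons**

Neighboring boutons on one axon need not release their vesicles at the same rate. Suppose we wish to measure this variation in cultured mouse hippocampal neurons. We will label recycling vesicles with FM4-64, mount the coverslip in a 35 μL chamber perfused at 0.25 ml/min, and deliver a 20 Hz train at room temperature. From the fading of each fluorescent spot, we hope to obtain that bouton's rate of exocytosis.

A spot fades only when its dye departs, which can be later than fusion. Under these conditions, FM4-64 destains faster with the scavenger Captisol than with saline alone, probably because it otherwise stays on fused membrane or is taken back up.

Supply 1 mM Captisol during both washing and destaining. Validate this by interleaving FM4-64 (loaded at 15 μM) and FM2-10 (100 μM, with its own filters), each with and without scavenger, and comparing the fraction lost per second. FM2-10 escapes membranes much more easily, so clearance is adequate when it has no lead with scavenger present.

Is Captisol certain to work? No. The improvement has been judged only qualitatively, outcomes vary from one laboratory to another, and the compound could conceivably speed release itself.

Your own four curves must therefore decide. Improve clearance if FM2-10 keeps its lead, and check release with pHluorin if both dyes speed up. Omit the scavenger if all four coincide. When it brings FM4-64 level with an unaffected FM2-10, use it for every bouton you measure.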